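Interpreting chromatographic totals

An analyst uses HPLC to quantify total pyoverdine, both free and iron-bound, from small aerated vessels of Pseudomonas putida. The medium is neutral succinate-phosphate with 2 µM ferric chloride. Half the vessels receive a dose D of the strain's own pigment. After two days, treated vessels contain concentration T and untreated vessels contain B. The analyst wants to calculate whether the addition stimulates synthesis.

Repeat with fresh 2 µM ferrous sulfate, added after the pyoverdine so that binding precedes precipitation. Treated cells make T − D, so the apparent effect is E = (T − D) − B. Supplemented cells obtain iron with either salt, so T can be similar. Ferric chloride leaves controls iron-limited, making B large and E potentially negative. Ferrous sulfate can keep B near zero for two aerated days without a chelator, giving E ≈ T − D. The baseline alone can thus reverse the sign. Support is narrow, so confirm that your ferrous controls grow with negligible B.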